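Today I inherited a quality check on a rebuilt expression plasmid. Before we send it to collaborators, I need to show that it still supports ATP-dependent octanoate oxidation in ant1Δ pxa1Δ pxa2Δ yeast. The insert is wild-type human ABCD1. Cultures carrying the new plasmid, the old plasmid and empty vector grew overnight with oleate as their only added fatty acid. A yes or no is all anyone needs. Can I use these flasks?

I would regrow on ethanol for ABCD2 or ABCD3, whose apparent ATP transport seems to be masked by the oleoyl-CoA made from oleate. My insert is ABCD1, though, which prefers longer chains and remains readily detectable after oleate culture. These flasks are suitable.

I'll wash the cells and run the normal one-hour assay, expressing labelled CO₂ plus acid-soluble products per cell per unit time. If the rebuilt plasmid raises oxidation clearly above empty vector, to about the level of the old one, I can send it out.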